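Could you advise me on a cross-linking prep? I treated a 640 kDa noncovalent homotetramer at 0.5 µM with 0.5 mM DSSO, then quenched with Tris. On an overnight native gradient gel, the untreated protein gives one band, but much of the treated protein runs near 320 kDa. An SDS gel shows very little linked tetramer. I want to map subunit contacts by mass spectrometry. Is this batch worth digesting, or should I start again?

Keep the batch until you have examined it by size-exclusion chromatography (SEC). A DSSO-treated tetramer can stay whole in solution yet split during electrophoresis, possibly because modified lysines weaken a contact without bridging it. That explanation is untested, and real dissociation remains possible.

1. Choose a column that resolves 320, 640 and 1,280 kDa species.
2. Run treated and untreated protein at similar concentrations in physiological buffer. Use the untreated peak as your reference, since shape affects elution.
3. If the peaks match, collect the treated peak for digestion, even if it splits again on a native gel.
4. If extra peaks appear, keep only well-resolved tetramer. Start again only if you recover too little.

The faint SDS band need not mean a failed reaction. A small or lysine-free interface may offer nothing to bridge, however much DSSO you add.

For your contact map, run reducing and nonreducing SDS gels with untreated controls, then digest monomer and oligomer bands separately. Call a link intersubunit only when extracted ion intensities confirm its absence from the reduced monomer.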